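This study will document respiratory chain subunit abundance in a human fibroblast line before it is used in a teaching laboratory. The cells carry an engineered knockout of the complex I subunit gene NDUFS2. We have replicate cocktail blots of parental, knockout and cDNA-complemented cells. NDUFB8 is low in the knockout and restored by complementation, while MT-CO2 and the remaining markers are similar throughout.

Flagging these blots as a possible hidden combined deficiency would misapply a concern about mitoribosomal defects. In those disorders, MT-CO2 can remain normal despite complex IV loss, making COX4 and activity measurements necessary. Here the lesion is in a structural component of complex I, so the standard analysis applies.

We will normalize each band to total protein, divide by the parental mean and summarize across replicates. If quantification confirms the pattern, we will report selective loss of the complex I marker, reversed by complementation. No additional complex IV assays are planned.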